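Gel filtration sorts molecules by size, so two bound proteins should leave the column together. But if opposite charges hold them, even modest salt weakens their grip while the column dilutes and separates them. Real partners can emerge as strangers.

Yeast geneticists meet something similar when they purify DNA and use an antibody to catch stretches paired with RNA. A steadily active control gene gives a fine signal, yet a freshly induced gene can give none, probably because its hybrids fall apart during preparation. Both methods report only what outlasts the handling.

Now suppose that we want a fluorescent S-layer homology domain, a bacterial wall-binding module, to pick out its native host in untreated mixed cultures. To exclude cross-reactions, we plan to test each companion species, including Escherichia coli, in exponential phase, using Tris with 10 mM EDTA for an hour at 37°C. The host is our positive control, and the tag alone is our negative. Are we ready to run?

Look at what the cells must go through. One ingredient loosens the very surface we are asking about, and when handling removes weakly held material, that material seems never to have been there.

EDTA is our column. It releases lipopolysaccharide and disrupts S-layers, probably taking some ligands with them. The host is our steady control gene, since it can stay bright while other species lose their labelling. We could declare the probe specific, then count E. coli as host cells in the mixture. Nor does lacking the classical wall ligand excuse E. coli, because a domain of this family can label it intact and fail to in EDTA.

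So we aren't ready. Every species needs an untreated comparison, expected negatives included. The geneticist has to break cells open, but we can simply omit our troublesome ingredient. Split each washed culture and give both halves about 0.16 µM probe in 50 mM Tris-HCl, pH 7.4, with EDTA in only one. Incubate as planned, wash twice and score intact cells. Any companion that labels without EDTA counts as a cross-reaction.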